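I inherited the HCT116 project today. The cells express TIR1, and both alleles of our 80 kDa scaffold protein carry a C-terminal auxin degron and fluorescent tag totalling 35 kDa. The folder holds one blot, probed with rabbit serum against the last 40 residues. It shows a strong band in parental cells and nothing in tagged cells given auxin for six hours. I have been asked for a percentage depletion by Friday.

My first instinct is to divide the treated lane by the parental lane, but that assumes the serum can see the fusion, and nothing here shows it can. Serum against a short tail may be dominated by very few epitopes. If those need the free carboxyl end, tagging has destroyed them, although all 40 residues remain. Boiling in SDS would not help. I could get this very blot with a degron that does nothing.

So I first need a visible fusion band in cells that have never had auxin.

1. I will get an antibody against the N-terminal region. An anti-tag antibody would show the fusion too, but would miss any untagged scaffold.
2. I will load parental and tagged cells, each with and without auxin, on replicate blots, one for the new antibody and one for the serum.
3. I will require a band near 115 kDa in untreated tagged cells. If only the new antibody finds it, I will keep the serum solely to check for native protein at 80 kDa. If neither finds it, expression is unconfirmed and I have no percentage to report.
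4. With an antibody that passes, I will calculate depletion as 1 − (signal with auxin / signal without auxin), using loading-normalised fusion signals in the linear range.
5. I will dilute untreated tagged lysate to find the detection limit. If a tenfold dilution were the last one visible, an empty treated lane would support roughly 90% depletion or more. Parental dilutions cannot establish this because they contain no fusion.
6. I will inspect smaller bands, since processing could separate a domain from its degron. Fragments that shift relative to parental cells still carry the tagged end.

The evidence for this kind of blindness is thin, and the mechanism is untested. If our serum does show the 115 kDa band, I can use it.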